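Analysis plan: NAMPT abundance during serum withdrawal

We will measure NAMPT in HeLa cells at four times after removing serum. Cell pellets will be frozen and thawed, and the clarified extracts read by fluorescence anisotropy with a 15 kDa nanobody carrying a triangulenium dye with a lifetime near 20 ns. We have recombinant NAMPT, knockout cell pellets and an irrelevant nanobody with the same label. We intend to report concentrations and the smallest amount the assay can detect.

All extracts will be digested with nuclease before any performance figure is calculated. Centrifugation leaves soluble DNA and RNA in a clear supernatant, where they can slow the free probe and imitate binding.

The size of the risk follows from r = r0/(1 + τ/θ), with limiting anisotropy r0 near 0.4, lifetime τ and rotational correlation time θ near 0.6 ns per kDa. Lengthening θ by half would move our free probe from about 0.12 to 0.16.

1. Samples and knockout cells will be suspended at 50 million per mL in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors, then freeze-thawed three times. The enzyme requires the magnesium.
2. A Benzonase-type nuclease that cuts DNA and RNA will be added for 90 minutes at 37 °C.
3. Extracts will be spun at 20,000 × g for 20 minutes at 4 °C. Supernatants will be read after 10 minutes with probe.
4. The irrelevant nanobody's reading in a parallel aliquot will be subtracted. Subtraction corrects an offset but cannot recover lost range.
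5. Standards will be recombinant NAMPT, below saturation, in identically digested knockout extract. Knockout extract will also equalize total lysate across wells.
6. The detection limit will be 3.3σ/slope, using the calibration slope and the standard deviation σ of digested, target-free blanks.

Before fixing these conditions, we will read the control probe in buffer, digested extract and extract incubated without enzyme. We will raise enzyme dose or time until background plateaus. Immunoblots must show intact, soluble NAMPT, or we will try colder digestion. Any remaining offset will be examined with probe-free extract for optical background and then tested for nonspecific binding before we accept it as a floor.

Viscosity is the suspected mechanism but is unproven, and dye binding may contribute. We will therefore report our measured reduction as nuclease-sensitive background.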